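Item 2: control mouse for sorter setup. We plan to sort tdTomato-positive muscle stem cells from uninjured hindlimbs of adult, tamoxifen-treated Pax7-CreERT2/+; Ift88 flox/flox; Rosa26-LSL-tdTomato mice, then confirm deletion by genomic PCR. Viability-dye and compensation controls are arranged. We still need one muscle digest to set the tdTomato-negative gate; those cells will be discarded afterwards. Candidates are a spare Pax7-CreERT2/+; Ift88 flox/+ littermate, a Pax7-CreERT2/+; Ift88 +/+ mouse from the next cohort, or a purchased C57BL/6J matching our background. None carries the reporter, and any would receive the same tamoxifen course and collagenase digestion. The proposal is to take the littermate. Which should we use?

This digest has one job, which is to show where muscle cells without tdTomato fall in the tdTomato channel. That depends mainly on autofluorescence, and so on the tissue, the animal's age, the digestion and the instrument settings. All three candidates would get the same tamoxifen and collagenase, which removes the main procedural differences.

The littermate carries Cre, so I consider whether recombination could contaminate the negative population. Without the reporter allele, there is no tdTomato to switch on, whether through tamoxifen or leaky Cre activity. Tamoxifen will delete its one floxed Ift88 copy in Pax7-expressing cells, but a wild-type copy remains, and I see no plausible route from that to an appreciable shift in red autofluorescence in uninjured muscle. Even a subtle change in cilia or stem cell number would matter only if these cells were a biological comparator, and they are being discarded. For the same reason, their genotype never enters the deletion PCR.

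A reporter-free mouse also cannot show any faint background from the unrecombined stop cassette. That limitation applies equally to all three, though, and recombined Rosa26 tdTomato is normally bright enough to sit well clear of it. The many non-stem cells in the experimental digest will display that background during the sort anyway. Dead cells and spectral spillover are already covered by the viability and compensation controls.

What would the alternatives buy? The mouse from the next cohort has two intact Ift88 copies, which makes no practical difference to this gate, and using it could mean a delay or an age mismatch. The purchased C57BL/6J also lacks Cre, which is equally immaterial, while adding cost, acclimation and another animal. The littermate is already available and is the closest match in age, background and housing, and it can go through tamoxifen alongside the experimental mice.

I would use the spare littermate, as proposed.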